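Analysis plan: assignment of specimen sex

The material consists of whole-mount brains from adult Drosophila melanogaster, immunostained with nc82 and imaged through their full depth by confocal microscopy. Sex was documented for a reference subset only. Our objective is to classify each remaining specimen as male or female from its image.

Scorers will inspect unregistered slices, prioritizing the arch above the central complex, the ring surrounding the mushroom body peduncle, and their lateral junction, followed by the dorsal midline pars intercerebralis region. Enlargement across these sites, judged against depth-matched references, will indicate a male. Antennal lobe glomeruli will serve only as corroboration because their statistical signal is weaker. We anticipate nearly perfect accuracy in intact, evenly stained brains. As that expectation derives from one laboratory, trained scorers will first classify withheld reference brains blind. More than occasional errors will trigger a review of landmarks and preparation quality.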